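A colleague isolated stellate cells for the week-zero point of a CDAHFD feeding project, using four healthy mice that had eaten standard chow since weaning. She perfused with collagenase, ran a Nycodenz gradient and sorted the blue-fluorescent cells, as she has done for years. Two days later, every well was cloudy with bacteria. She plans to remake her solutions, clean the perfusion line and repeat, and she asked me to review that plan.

Most people would first replace the solutions and clean the equipment, and that is the right response here.

The liver itself becomes a suspect when mice have spent about 9–15 weeks on CDAHFD. Their preparations can be contaminated despite good technique, probably because gut bacteria have already reached the organ. Fresh reagents cannot fix that, so those isolations need antibiotics in every buffer from digestion onward. Her animals belong to a CDAHFD project, but they have only ever eaten chow. There is no diet injury to implicate, and the bacteria most likely entered during handling.

She should prepare and filter new buffers, disinfect or replace the tubing, sterilize her instruments and have the sorter fluidics checked. During dissection, she should take care not to nick the bowel. Incubating a sample of each solution in cell-free medium will help locate the source. She can then repeat the isolation with her usual enzyme concentrations and blue gate, without adding antibiotics to the buffers.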